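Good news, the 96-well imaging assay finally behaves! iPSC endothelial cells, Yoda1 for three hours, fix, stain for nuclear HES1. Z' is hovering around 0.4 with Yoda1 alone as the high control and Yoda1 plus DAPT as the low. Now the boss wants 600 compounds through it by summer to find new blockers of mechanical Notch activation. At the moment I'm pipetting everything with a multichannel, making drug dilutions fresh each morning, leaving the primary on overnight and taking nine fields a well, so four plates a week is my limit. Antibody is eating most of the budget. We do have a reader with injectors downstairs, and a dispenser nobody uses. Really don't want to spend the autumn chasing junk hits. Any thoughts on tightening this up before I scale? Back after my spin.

I'd spend two weeks improving the window and cutting antibody use, then screen in duplicate. A Z' of 0.4 is workable, but marginal for single wells. With 80 compounds and eight of each control per plate, duplicates take 16 plates, only four weeks at your present pace, so you have time.

Start by titrating the primary over two-, four- and eightfold further dilutions in 30 to 40 µL per well, choosing by Z'. Put the dispenser to work on seeding, fixative and wash additions, but keep antibody on the multichannel if the dead volume is large. Reanalyse existing images with four fields, and drop the rest if Z' holds. Moving to 384 wells would save more antibody, but is only worth revalidating if cost still bites.

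Use Yoda1 near its EC80, bank one batch of cells and let plates settle for 20 to 30 minutes at room temperature after seeding to reduce edge effects. Replace the morning dilutions with single-use frozen compound plates in DMSO, though Yoda1 should still go into medium fresh. Before starting, run a plate of alternating high and low controls on two days, including unstimulated wells to see how much of your window is basal Notch.

Screen at 10 µM with a 30 to 60 minute pretreatment and matched DMSO, putting duplicates on different days and in different positions. Normalise within plates and flag cell loss, shrunken nuclei and odd fluorescence. Your main junk will be toxic compounds and general transcription or translation inhibitors, because HES1 turns over so quickly. Retest hits as dose responses, alongside a stain for another short-lived protein such as c-MYC.

Then use the injector reader for Yoda1 calcium responses, with ATP as a comparator, to separate likely Piezo1 blockers from general calcium disruptors. Test the survivors on immobilised DLL4, where ordinary Notch inhibitors will also block. Finally, confirm your favourites from fresh powder under shear, since blocking Yoda1 doesn't guarantee blocking mechanical activation.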